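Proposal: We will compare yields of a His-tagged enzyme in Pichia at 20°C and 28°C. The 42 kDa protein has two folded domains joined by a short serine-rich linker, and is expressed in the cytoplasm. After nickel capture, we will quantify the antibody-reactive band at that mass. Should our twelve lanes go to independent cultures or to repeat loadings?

Review: Replication helps only if the band is what you say it is, so I considered whether a shorter chain could occupy that position. With proteins secreted by yeast, it can. O-linked sugars slow a cleaved fragment enough to hide the missing length, and even tagless pieces can be recovered on nickel.

That disguise requires passage through the secretory pathway, which your enzyme never enters. A cut in its linker would give plainly smaller bands, outside the region you score.

Quantify the 42 kDa band as proposed. Use six independent cultures per temperature, load equivalent amounts of biomass, and alternate the conditions across the gel.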